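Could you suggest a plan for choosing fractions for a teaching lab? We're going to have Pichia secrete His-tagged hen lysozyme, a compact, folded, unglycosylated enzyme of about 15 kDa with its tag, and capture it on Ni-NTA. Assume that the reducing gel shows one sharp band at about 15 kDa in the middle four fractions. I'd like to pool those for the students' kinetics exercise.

The usual approach is to match the band to the ladder and pool the fractions that contain it, and its weakness is that migration reflects more than chain length. That matters for disordered proteins secreted by yeast, whose fragments can carry enough O-linked mannose to pass for something much longer. Your enzyme is folded and unglycosylated, so mobility is a reasonable rough guide, and a sharp band at the predicted position can be read in the normal way.

Combine the four fractions and exchange them into your assay buffer to remove the imidazole. Spin out any precipitate, then measure absorbance at 280 nm with the same buffer as the blank. Convert that reading to concentration using the extinction coefficient for your construct and the path length of the cuvette.

Dilute the pool to the stock concentration that the exercise calls for, and freeze it in portions sized for one class. Record it as His-tagged lysozyme running at the expected size, and use it for the kinetics exercise.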